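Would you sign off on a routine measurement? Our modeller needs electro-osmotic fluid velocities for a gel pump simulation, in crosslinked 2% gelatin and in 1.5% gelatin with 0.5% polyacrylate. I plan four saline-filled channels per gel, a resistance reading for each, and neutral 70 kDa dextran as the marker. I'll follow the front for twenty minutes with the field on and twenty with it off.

Diffusion masquerading as flow is the usual objection, and your field-off period deals with it. The weaker link is equating a solute's speed with that of the liquid around it. In a porous material, a bulky molecule may lag because it is sieved, or beat the average because it cannot enter the slowest pores. Your gelatin probably does the first, and your blend may do the second, although neither is established. The model could then get too little flow for gelatin and too much for the blend, exaggerating the difference between pumps.

I'd expand the plan before running it. Apparent mobility can depend on marker size even at 2% polymer, with polyacrylate reversing the slope. The same two gels can look twelvefold apart with 70 kDa dextran and only fourfold apart with 3 kDa. Findings from different groups conflict, so see whether yours behave this way.

Add 3 and 10 kDa dextrans to the schedule for both gels, calculate μ = (v_on − v_off)/E, and plot it against size. Flat plots would support using the markers to estimate flow. If either slopes, give your modeller the values as size-specific tracer mobilities, with a separate ratio for each size, and don't enter them as fluid velocities.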